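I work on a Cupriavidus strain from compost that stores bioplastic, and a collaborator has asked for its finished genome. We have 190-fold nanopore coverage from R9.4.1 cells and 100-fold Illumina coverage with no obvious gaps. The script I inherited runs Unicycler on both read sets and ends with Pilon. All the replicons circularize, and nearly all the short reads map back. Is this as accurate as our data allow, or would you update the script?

I would change two things together: add medaka after Unicycler, and replace the closing Pilon step with NextPolish. The script should run Unicycler, then a single medaka round with the model that fits your basecaller, then NextPolish four times on the Illumina data.

A high mapping rate will not reveal a few dozen wrong bases, and that is about what short-read polishing tends to leave. Many are thought to lie in repeated sequence, which medaka can correct because nanopore reads span it. Medaka also scatters perhaps thousands of fresh errors, mostly in runs of one base, so its output is unfit to send to anyone. After NextPolish has cleaned those up, the total can fall below ten.

The second change matters because Pilon undoes that damage less completely. Adding medaka while keeping Pilon could leave you worse off than you are today.

These expectations rest on narrow evidence, and polisher rankings shift between datasets. Run the new script with medaka switched on and off, then let the long and short read alignments settle each difference between the end products.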